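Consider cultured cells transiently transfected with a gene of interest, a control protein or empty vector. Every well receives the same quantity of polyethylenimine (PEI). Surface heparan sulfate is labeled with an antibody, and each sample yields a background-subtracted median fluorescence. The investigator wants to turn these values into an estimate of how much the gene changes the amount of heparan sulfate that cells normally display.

Let U be the signal of untreated cells, and let the gene multiply resting levels by a. PEI triggers proteoglycan internalization, leaving a fraction f on empty-vector cells and g on test cells. The signals are Uf and Uag, so:

R = test / empty vector = a × g/f.

Equal dosing does not make g equal f. A protein that slows the loss gives R above one even when a is one, and it also outshines any control protein lacking that ability.

Isolating a requires delivery that causes no loss. Therefore, transfect the same plasmids in parallel with Lipofectamine, measure U, and verify that the lipid's empty-vector signal equals it. If so, R(lipid) estimates a. Given similar surface expression:

log R(PEI) − log R(lipid) = log(g/f).

Calculate this difference per independent transfection and give its mean with a confidence interval. Pure protection predicts R(lipid) near one and a PEI test signal no higher than U. Exceeding U with both reagents supports a resting increase. Protection has little direct evidence so far, so measure these terms in your own cells.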